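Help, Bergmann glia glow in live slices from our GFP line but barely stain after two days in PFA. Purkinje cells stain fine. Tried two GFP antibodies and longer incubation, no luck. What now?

Two days in PFA has probably masked the GFP epitopes and dimmed the native fluorescence. Thin Bergmann processes lose detectable signal well before big Purkinje cells do, and the live slices show that expression is fine.

- For tissue you already have, heat free-floating sections in 0.1 M Tris, pH 8.0, with 50 mM glycine at 80°C for 15 minutes. Cool, rinse, block, and use a polyclonal anti-GFP with 0.3% Triton overnight at 4°C. Image beside an unheated neighbor at identical settings. That may be too mild after two days in PFA, so if the glia stay faint, try 10 mM citrate, pH 6, or Tris-EDTA, pH 9, at 80°C for 30 minutes. Heat can reduce the remaining native fluorescence, so rely on the antibody.
- For new tissue, perfuse with fresh 4% PFA and post-fix for 2 to 4 hours, or immerse acute slices for about an hour. Store in PBS with azide afterward.
- If short fixation also fails, even with retrieval, soluble GFP may be leaking from damaged glia before it is fixed. Fix promptly, preferably by perfusion, and avoid freezing unfixed tissue.

The quickest confirmation is to image neighboring live slices, fix one for an hour and another for two days, then stain them together. Co-stain for S100β or BLBP, include an identically treated GFP-negative control, and set the exposure for the glia even if Purkinje cells saturate.

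If retrieval only partly rescues the old tissue, add tyramide amplification. Move anything still sitting in PFA into PBS today.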